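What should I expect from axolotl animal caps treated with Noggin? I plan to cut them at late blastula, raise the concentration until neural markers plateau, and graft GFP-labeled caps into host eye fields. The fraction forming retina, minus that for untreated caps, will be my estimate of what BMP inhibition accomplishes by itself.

Your subtraction assumes that a blocker pushed to its maximum effect removes only one thing. If it also removes a second influence on the outcome, both end up in your estimate. Honey researchers meet this when they destroy peroxide with catalase: the enzyme can also weaken another antibacterial component, so peroxide looks more important than it is.

For you, the candidate is Activin/Nodal signaling through Smad2. In Xenopus caps, Noggin can suppress it, and truncated type II BMP receptor can do so even when BMP blockade is partial. Blocking both favors retina there, so I'd suspect you will get retina and overestimate BMP's part. However, results vary between labs, and prolonged dual blockade can lower eye-field expression in adherent human embryonic stem cells, so even the direction needs checking in axolotl.

Titrate downward from your plateau, measuring phospho-Smad1/5/8 and phospho-Smad2, ideally in three spawnings. Let the first fall in phospho-Smad2 set your upper limit, and be prepared to find no selective dose. Then graft four groups: untreated, Noggin, the Activin/Nodal inhibitor SB431542, and both. If SB431542 adds nothing, check whether Noggin has already suppressed Smad2.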